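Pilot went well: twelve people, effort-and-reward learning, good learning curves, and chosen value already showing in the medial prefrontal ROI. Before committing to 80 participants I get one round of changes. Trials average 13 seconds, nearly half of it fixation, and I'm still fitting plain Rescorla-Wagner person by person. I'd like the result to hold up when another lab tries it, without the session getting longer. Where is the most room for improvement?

The biggest gain is probably in the model, since individual Rescorla-Wagner fits are noisy and the plain version does not separate effort from reward. You can refit later, though, so do the modelling now and let it guide your one round of design changes.

1. Fit the pilot hierarchically. Compare your model with versions adding separate reward and effort learning, effort discounting and choice stickiness. Check that the winner reproduces the learning curves. Group-level parameters usually give stable fMRI regressors.

2. Trim fixation from about 6 seconds to 4, keeping it jittered and putting most of it before feedback. Check the efficiency by simulation, and preserve recovery time if the effort is physical.

3. Spend the saved time on a confidence rating after every choice, before feedback. Confidence rises with chosen value and can mimic it in ventromedial prefrontal cortex, and you cannot collect it later. Enter both at choice, z-scored and without orthogonalisation, to see whether value survives. Rating may itself alter the signal, so keep it in any replication.

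4. Vary effort and reward independently. Simulate candidate schedules, aiming for parameter recovery correlations above about 0.8 and little correlation of value with reaction time or trial number.

5. Preregister the model, exclusions, one primary contrast and an independent ROI. Plan for a smaller effect than the pilot's, since twelve people give an unreliable estimate. Eighty gives 80% power for a d of about 0.32.

Run five to ten people on the final version outside the scanner to check that learning survives the changes and that confidence and value are separable. Share the code, instructions and effort calibration, since calibration easily differs between labs.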